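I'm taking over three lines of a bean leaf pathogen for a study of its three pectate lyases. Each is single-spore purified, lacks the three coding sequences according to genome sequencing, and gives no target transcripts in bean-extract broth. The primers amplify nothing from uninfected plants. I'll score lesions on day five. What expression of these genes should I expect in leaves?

The obvious worry is a false signal from plant RNA, but the primers' behaviour on uninfected plants disposes of that.

I would be carrying a result from one setting into another, which is risky when a tool's coverage can change. A reporter for activated heart fibroblasts, for example, works late after injury yet misses most of them early. Similarly, genes silenced by RNAi in culture can return in the host, even above wild type, and mask a phenotype.

That return needs an intact gene, and these lines have no coding sequences left to transcribe. I expect no expression of the three in leaves, whatever signals the plant supplies. I'll use the lines as they are, with no selection round in plants, inoculate them alongside wild type, and score lesions on day five.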